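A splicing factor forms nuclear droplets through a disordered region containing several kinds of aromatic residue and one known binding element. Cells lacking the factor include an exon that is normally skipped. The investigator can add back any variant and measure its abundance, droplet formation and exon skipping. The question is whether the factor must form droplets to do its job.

Measured activity reflects both condensation and whatever else the mutated residues do. Replacing every aromatic can damage both, so failure identifies neither. Sparing known elements is insufficient: TDP43's helix-flanking tryptophans support skipping, although droplets survive without them. Changing only its phenylalanines to serine blocks condensation and largely preserves splicing.

It follows that the smallest sufficient substitution is the most informative. Count each aromatic type outside binding elements, change the commonest to serine, and widen only if condensation persists. Mutate rarer types separately. At matched expression, one active, noncondensing variant argues against a requirement.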